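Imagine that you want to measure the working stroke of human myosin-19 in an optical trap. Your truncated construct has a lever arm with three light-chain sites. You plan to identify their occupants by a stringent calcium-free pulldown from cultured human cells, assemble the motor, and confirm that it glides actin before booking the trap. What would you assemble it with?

Follow that pulldown alone and you will choose RLC12B, miss calmodulin, and get smooth but sluggish gliding. This motor requires calmodulin for full speed even in EGTA, where heavy washing yields no calmodulin enrichment.

So do two pulldowns, with 1 mM EGTA in one and 1 mM calcium in the other. Judge each against bait lacking the IQ motifs, and take partners from either. Calcium uncovers calmodulin. Coexpress both chains, but resist supplementing both, because spare RLC12B slows the calmodulin-fed motor. Qualify your trap preparation by gliding in EGTA with 4 µM calmodulin alone.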